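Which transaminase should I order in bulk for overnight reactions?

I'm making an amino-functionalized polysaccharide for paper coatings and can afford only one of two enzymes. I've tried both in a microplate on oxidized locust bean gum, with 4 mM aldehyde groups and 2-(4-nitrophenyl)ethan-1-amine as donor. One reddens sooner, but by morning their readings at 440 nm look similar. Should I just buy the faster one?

Most people would peel off the seal, pipette the red solid into suspension, read, and reseal. That is a poor basis for a purchase. Opaque suspensions are only semi-quantitative, so similar readings need not mean similar yields, and any color on the discarded seal is lost.

Rerun both enzymes in quadruplicate 200 µL reactions under optically clear adhesive PCR film. Take a baseline, then shake the plate upside down at 37 °C and 600 rpm so that liquid wets the adhesive. The precipitate builds a transparent layer there. Whenever you want a reading, flip the plate upright, average nine positions per well at 440 nm, and flip it back. **Leave the same film on from start to finish.**

Alongside, react 0.1–1.0 mM pyruvate to completion, which takes about a day. Subtract the blank and calibration intercept from each reading, then divide by the slope. Your ceiling is 25% conversion of aldehydes, so use less volume and recalibrate if you exceed it.

Compare whole curves, since the faster enzyme may inactivate earlier. After the last reading, check whether gel has trapped color away from the film, and verify the winner's product directly before ordering.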